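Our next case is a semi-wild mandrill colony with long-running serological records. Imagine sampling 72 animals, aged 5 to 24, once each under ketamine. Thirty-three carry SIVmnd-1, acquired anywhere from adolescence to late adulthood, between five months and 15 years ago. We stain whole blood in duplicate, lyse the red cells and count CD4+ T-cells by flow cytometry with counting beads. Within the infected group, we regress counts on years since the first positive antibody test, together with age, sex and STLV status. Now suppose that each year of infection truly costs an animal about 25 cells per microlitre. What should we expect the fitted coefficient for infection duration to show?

My first thought is that older animals have had longer to be infected, so an age-related CD4+ decline could be credited to the virus. But age is in the model, and infection began anywhere from adolescence to late adulthood, so animals of similar age can have quite different durations. The remaining correlation mainly costs precision. To bias the slope substantially, ageing would need a strongly curved effect that also tracked duration after adjustment, and I would expect that remainder to be small beside a loss of 250 cells per decade.

I also wonder about dating infection from the first positive test. A constant lag changes only the intercept, while variable lags can flatten the slope. They would need to span several years to matter against a 15-year range, which seems unlikely with long-running serology.

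For precision, if I assume a rough residual scatter of 300 cells per microlitre and a standard deviation of 3.5 years in duration after adjustment, 33 animals give a standard error near 15.

I therefore expect a negative coefficient centred near 25 cells per microlitre lost per year of infection. Its confidence interval will probably be broad and could include zero, but the design should estimate the true decline without substantial bias.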